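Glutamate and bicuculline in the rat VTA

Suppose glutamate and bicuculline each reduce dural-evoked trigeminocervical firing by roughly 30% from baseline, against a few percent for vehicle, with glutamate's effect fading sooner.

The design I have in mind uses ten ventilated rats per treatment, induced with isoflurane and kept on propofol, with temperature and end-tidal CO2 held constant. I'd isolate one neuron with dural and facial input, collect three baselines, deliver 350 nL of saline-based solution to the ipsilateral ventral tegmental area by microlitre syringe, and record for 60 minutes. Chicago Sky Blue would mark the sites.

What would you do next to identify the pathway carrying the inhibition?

Glutamate excites cell bodies and dendrites while largely sparing passing axons, and it is quickly removed by uptake. Bicuculline releases neurons from GABA-A inhibition and clears more slowly. Similar suppression with both, briefer with glutamate, therefore suggests that tonically restrained neurons in the VTA region can inhibit trigeminocervical transmission. Could the 350 nL injection itself be responsible? Vehicle rats receive the same needle and volume and change by only a few percent, so it cannot explain a 30% fall.

I would next block candidate relays, since the route is probably indirect. Start with the ventrolateral periaqueductal gray (PAG) and the rostral ventromedial medulla (RVM), which together provide major descending control of trigeminal nociception.

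Keep your preparation and inject muscimol or saline into one relay, followed by bicuculline or vehicle into the VTA, giving four groups per relay. Muscimol spares passing fibres, and bicuculline gives you the longer recording window. Collect fresh baselines after the relay injection, because silencing it may shift firing, and mark both sites with dye.

The key comparison is the bicuculline effect, relative to vehicle, with and without the block. If the 30% inhibition shrinks towards vehicle levels, that relay is needed. Loss after either block would fit a serial route through PAG and RVM, whereas loss only after RVM block would suggest a route bypassing the ventrolateral PAG. Partial loss would suggest parallel routes or incomplete silencing. If neither block matters, try the nucleus accumbens and hypothalamus.

Once you have a relay, apply D1- and D2-type antagonists there to test for dopamine, and use retrograde tracing with tyrosine hydroxylase staining to identify the VTA cells supplying it. Optogenetically silencing that projection during VTA activation would then test the connection directly. I would run the RVM block first, as it is the likeliest common output.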